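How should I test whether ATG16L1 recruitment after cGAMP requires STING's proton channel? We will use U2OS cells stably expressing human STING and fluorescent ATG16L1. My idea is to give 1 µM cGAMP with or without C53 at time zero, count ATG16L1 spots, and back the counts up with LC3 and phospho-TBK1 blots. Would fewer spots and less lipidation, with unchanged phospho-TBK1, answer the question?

Most LC3 puncta in this response form on vesicles that STING enters after it has left the Golgi. A fair test of the channel must therefore let STING get that far. With C53 present from time zero, STING in U2OS cells collects in puncta and does not reach the Golgi. Phospho-TBK1 can remain even then, so the pattern you describe would not separate a channel requirement from a transport requirement.

Give cGAMP a half-hour head start, as follows.

1. Expose the cells to your 1 µM cGAMP for 5–10 minutes in buffer containing 8 µg/mL digitonin, then return them to medium. Do not pretreat with C53, which generates similar STING puncta without any agonist.
2. Add C53 30 minutes after cGAMP. On this schedule STING keeps moving and TBK1 is activated, but lipidation is blocked and very little vesicle deacidification occurs. Keep to the clock, because adding it at two hours does not remove lipidation that has already formed.
3. Alongside this, run cGAMP by itself, C53 by itself and your original time-zero combination. What co-addition does to trafficking is not uniform between labs, and these wells will show what it does in your line at your concentration.
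4. Track STING in all four conditions from 0 to 120 minutes, marking the Golgi with Golgin97 or GM130. Do not use TGN46, since it departs just as STING gets there in these cells.
5. Count ATG16L1 spots over the same time course, and harvest matched wells at two hours for your LC3 and phospho-TBK1 blots.

Should ATG16L1 spots persist with delayed C53, do not let their loss in the time-zero wells persuade you that recruitment needs the channel. Should they disappear while STING visibly moves into and out of the Golgi, report that as evidence favouring channel-dependent recruitment.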